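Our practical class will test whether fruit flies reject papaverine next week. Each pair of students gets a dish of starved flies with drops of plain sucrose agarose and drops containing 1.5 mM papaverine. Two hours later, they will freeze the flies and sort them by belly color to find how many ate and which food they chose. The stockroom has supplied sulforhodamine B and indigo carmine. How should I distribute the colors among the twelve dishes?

Most instructors would reverse the colors in six dishes, but here that introduces bias. Indigo carmine has been seen to lose visibility in papaverine food, so students could miss those meals, overstate rejection and undercount feeders. In all twelve dishes, use red sulforhodamine B (0.5 mg/mL) for papaverine and indigo carmine (0.25 mg/mL) for plain sucrose, varying only the drop positions. Measure color bias in extra dishes containing both dyes without the drug. Have students report the fraction colored and (red − blue)/(red + blue + purple), where a negative answer means rejection.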